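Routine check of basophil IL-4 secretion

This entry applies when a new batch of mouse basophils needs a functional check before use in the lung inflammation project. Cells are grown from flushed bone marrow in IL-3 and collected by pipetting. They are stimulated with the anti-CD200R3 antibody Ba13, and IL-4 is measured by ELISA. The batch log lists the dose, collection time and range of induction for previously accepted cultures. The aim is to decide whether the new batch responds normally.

Ba13 can fail to induce cytokines in unsorted, enzyme-digested lung, where anti-FcεRIα (MAR-1, 1 µg/mL for 3 hours) is the safer choice. Findings on that are mixed across laboratories, so anyone using digests should compare both antibodies. These cells come from marrow culture, a preparation that our log shows responding to Ba13. Follow the usual procedure.

1. Measure viability and basophil frequency by flow cytometry, because cultures vary in composition.
2. Wash the cells and plate equal basophil numbers, so that accumulated cytokine and cell density do not distort the comparison.
3. Add Ba13 at the logged dose to triplicate wells. Keeping the same stimulus makes the earlier batches a valid reference.
4. Include isotype and medium-only wells to reveal nonspecific and spontaneous release.
5. Collect at the logged time, because IL-4 concentration depends on incubation length.
6. Accept the batch if IL-4 exceeds isotype and falls within the established range. Otherwise, check the culture, antibody lot and ELISA standards, since any of these can explain a low reading.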